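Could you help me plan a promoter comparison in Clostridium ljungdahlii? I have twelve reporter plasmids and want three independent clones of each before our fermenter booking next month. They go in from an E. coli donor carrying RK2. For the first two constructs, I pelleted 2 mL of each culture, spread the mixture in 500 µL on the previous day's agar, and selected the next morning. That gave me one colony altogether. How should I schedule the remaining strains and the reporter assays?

Secure the 36 clones first, because your present matings are unlikely to supply them. Expect only a few transconjugants per million recipients, and fewer on wet agar.

Today, pour rich, antibiotic-free 1.5% agar plates. Leave them unsealed and inverted at 37 °C for one to two days, then make them anaerobic.

For each construct, harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. Wash the donor in anaerobic medium and combine the pellets in roughly 100 µL altogether. Spread this and incubate anaerobically, unbagged, at 37 °C for 12–20 hours. The mixture must dry completely. Scrape it into 2–3 mL of medium and embed in selective medium with 1.5% low-melting agarose at about 37 °C.

Allow three to seven days for colonies, then verify the plasmids by recovery into E. coli and digestion. The evidence for drying is narrow, so measure your yield with two constructs first. Use that to decide how many matings the rest need, and schedule assays once the clones are verified.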